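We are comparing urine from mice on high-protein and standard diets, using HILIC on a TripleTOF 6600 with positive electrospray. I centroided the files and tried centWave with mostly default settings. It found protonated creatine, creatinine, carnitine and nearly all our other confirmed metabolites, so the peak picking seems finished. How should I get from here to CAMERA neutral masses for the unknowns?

Annotating that table now could leave many well-detected metabolites without a mass, perhaps around half. CAMERA requires a second related ion, and finding [M+H]+ says little about whether one survived. The default prefilter keeps only traces with three scans at intensity 100 or more, a bar that TripleTOF adducts and fragments frequently miss.

Go back to the raw spectra and record the companions of your confirmed metabolites, covering early, late, strong and faint peaks. Then pick peaks again with `prefilter = c(0, 0)`, `noise = 0`, `snthresh = 6`, `ppm = 15` and `mzdiff = 0.01`, fitting `peakwidth` to your HILIC peaks. Score both tables against your record, since this advice rests on few datasets. Choose the strictest prefilter and `snthresh` that lose none of the recorded ions.

Next, group by retention time with `groupFWHM`. Add `groupCorr` only at a cutoff that keeps known partners together, and count how many confirmed metabolites receive the right mass.

Finally, overlay the chromatograms of proposed partners. Creatinine has exactly the mass of dehydrated creatine, so mass alone could mislabel it as a fragment.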